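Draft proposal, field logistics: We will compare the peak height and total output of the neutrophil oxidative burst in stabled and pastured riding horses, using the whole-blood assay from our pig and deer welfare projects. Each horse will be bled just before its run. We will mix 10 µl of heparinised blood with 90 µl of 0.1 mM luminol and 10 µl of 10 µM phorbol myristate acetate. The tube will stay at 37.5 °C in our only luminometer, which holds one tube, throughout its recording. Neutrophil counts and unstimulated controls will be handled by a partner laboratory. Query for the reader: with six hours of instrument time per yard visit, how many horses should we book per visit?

With one tube occupying the reader throughout, our booking number depends on how long a horse's curve lasts, and we haven't been given that. A half-hour recording would suggest ten or so horses, but we would be assuming that horse cells keep to a convenient timetable. We want both peak and total output, so we need the rise and most of the decline.

Let's see what the mixture does to that timing. PMA ends up at about 0.9 µM, a strong stimulus that bypasses surface receptors and keeps the oxidase running, so we shouldn't expect a brief flash. Luminol reports peroxidase-dependent chemistry as well as oxidant production, which gives the curve further room to differ between species. If housing shifts the timing, a short recording could make a slower burst look like a smaller one.

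The blood also brings red cells, which absorb the blue light, and horse red cells are notably quick to stack and settle. That could distort a long recording, but our elevenfold dilution thins the plasma proteins that drive stacking, so ordinary mixing before pipetting should serve. Heparin leaves calcium available, and any solvent carried with the PMA is the same in both groups. Bleeding just before each run removes storage time, while the partner's counts and controls take none of our instrument hours.

That leaves duration as the constraint. Allowing 80 minutes for a potentially slow curve and ten for changeover gives 90 minutes per horse, and four such slots fill our 360 minutes. Six slots would leave only 50 minutes each, and we couldn't recover a missing tail afterwards.

We should book four horses per visit, two stabled and two pastured where the yard allows, with 80-minute recordings in 90-minute slots. I am only moderately sure of that duration, which is a planning allowance against the risk of a slow equine burst. We should check that each trace has returned close to baseline before calling its area total output.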